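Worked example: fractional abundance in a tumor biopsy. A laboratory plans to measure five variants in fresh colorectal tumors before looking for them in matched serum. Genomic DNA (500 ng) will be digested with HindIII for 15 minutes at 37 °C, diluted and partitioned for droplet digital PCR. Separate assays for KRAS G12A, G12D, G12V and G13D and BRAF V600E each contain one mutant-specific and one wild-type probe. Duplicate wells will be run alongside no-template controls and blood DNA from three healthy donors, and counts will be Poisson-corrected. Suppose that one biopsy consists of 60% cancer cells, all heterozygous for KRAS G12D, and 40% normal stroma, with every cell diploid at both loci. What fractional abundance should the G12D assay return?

Start by counting alleles in 100 cells. The 60 cancer cells contribute 60 G12D copies and 60 wild-type copies, while the 40 stromal cells contribute 80 wild-type copies. That gives 60 mutant copies among 200, and the question is whether the assay counts both kinds equally well.

One possible problem is that a different substitution at codon 12 or 13 could prevent both probes from binding. That allele would drop out of the count, and a tumor carrying it could look wild type. This matters when interpreting negative results from a limited panel, but to shift this result, a substantial share of the KRAS copies would need such a change. Here the alleles are specified as G12D or wild type, and each has a matching probe, so there is nothing to hide.

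Digestion could also lose copies if HindIII cut within the amplicon. However, G12D changes GGT to GAT and neither creates nor destroys its AAGCTT site, so digestion would not favor either allele. A site elsewhere in the amplicon would suppress both signals and show up in the healthy donor controls. Incomplete digestion would likewise affect both alleles similarly.

Finally, 500 ng represents roughly 150,000 haploid genomes, which would heavily load a well of about 20,000 droplets. The planned dilution deals with this, and Poisson correction accounts for shared droplets, provided double-positive droplets are counted in both channels.

The G12D assay should return a fractional abundance of about 30%, calculated as mutant divided by mutant plus wild-type concentration. With several thousand copies per well, counting error should be roughly one percentage point. The other four assays should show no true mutant signal, although G12D templates may form an off-axis cluster in the other KRAS assays, which should not be scored as a second mutation.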